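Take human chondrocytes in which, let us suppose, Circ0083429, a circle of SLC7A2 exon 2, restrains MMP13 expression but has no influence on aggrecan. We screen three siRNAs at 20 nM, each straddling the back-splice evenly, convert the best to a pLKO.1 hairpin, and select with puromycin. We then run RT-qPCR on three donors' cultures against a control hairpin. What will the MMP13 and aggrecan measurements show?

Every base of our target also occurs in linear SLC7A2 messenger RNA, so we should ask whether the hairpin could silence that too. In the linear transcript, however, the two halves of the target lie at opposite ends of exon 2, each joined to a different neighbour. A guide centred on the back-splice therefore finds only about ten consecutive matching bases at either site, well short of the extensive pairing across its centre that Argonaute 2 needs for efficient cleavage. Even if processing of the hairpin shifts the guide by a base or two, only the circle offers a full match. We can expect the linear message to be largely spared.

After puromycin selection, the cultures will contain less Circ0083429, and its restraint on MMP13 will ease. We will see higher MMP13 messenger RNA than with the control hairpin, with the size of the rise varying among the three donors according to knockdown depth and baseline expression. Aggrecan messenger RNA will stay at the control level, within ordinary experimental scatter.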